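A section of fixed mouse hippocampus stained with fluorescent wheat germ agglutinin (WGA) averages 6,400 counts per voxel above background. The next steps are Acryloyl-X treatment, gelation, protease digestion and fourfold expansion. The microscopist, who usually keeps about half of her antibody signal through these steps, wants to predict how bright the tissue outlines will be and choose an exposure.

Start by counting fluorophores. If a volume V holds N of them, intensity is proportional to N/V. Processing retains a fraction R, and linear expansion by E enlarges the volume to E³V. Therefore:

Expanded intensity = original intensity × R/E³.

Here that gives 100R counts. Predicting 50 assumes that WGA anchors like an antibody. However, Acryloyl-X reacts with amines, and WGA has few lysines, so much of it apparently never joins the gel. The original brightness cannot reveal R.

It follows that the pattern needs a carrier with its own anchors. Stain with biotinylated WGA, wash, add acrylamide-modified streptavidin and wash again, avoiding free biotin. This streptavidin copolymerizes during gelation. Anchor, gel and digest, remove the protease, then add a biotin-coupled fluorophore, wash and expand.

Evidence for the loss is qualitative and differs among labs, so run direct WGA and a no-WGA control alongside. For direct WGA, R is the ratio of integrated, background-subtracted signal after and before expansion, in the same anatomical volume at matched settings. Choose exposures from the expanded pilot.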